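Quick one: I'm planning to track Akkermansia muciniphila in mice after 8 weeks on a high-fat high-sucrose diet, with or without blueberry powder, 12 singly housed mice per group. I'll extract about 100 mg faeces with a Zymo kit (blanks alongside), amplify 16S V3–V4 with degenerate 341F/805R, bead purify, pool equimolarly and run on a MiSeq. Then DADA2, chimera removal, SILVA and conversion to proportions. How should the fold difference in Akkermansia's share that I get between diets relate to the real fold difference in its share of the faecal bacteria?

Your measured fold difference should be close to the real one. Extraction, primer matching and 16S copy number do bias the percentages, but Akkermansia is recovered with about the same efficiency in both groups, so that factor largely cancels in the ratio. If it is overcounted twofold, a true rise from 1% to 4% reads as roughly 2% to 7.7%, still nearly fourfold. Cancellation is less exact if it dominates the community or the other taxa shift greatly, but that is unlikely to invent or erase a severalfold change. These primers amplify Akkermansia well, and DADA2 with SILVA identifies it readily, so compare the per-mouse proportions as planned.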